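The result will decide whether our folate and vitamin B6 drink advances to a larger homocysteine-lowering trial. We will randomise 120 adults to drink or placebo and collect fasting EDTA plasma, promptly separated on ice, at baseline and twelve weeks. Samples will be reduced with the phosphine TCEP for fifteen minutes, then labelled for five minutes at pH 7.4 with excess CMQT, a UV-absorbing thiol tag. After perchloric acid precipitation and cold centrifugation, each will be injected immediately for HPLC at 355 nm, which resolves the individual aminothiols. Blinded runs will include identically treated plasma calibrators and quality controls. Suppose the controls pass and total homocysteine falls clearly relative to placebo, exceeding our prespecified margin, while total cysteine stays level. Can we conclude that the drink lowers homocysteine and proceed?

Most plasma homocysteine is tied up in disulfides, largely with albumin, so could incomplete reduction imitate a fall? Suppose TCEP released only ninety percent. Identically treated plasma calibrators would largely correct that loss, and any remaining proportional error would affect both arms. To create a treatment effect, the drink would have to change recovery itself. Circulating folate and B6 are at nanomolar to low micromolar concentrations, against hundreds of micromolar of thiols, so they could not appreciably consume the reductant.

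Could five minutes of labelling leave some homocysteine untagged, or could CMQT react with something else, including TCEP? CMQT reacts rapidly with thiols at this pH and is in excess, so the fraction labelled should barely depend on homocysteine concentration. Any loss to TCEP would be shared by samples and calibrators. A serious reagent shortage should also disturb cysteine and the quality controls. The free thiols should therefore be fully tagged before the acid goes in, so immediate injection suits them.

Could the extra B6 hide some sulfur from the tag? Its circulating form, pyridoxal phosphate, is an aldehyde that can close aminothiols into rings. Measuring those adducts would need its own validated procedure, but the endpoints here are the ordinary totals released by reduction. Plasma pyridoxal phosphate also generally stays below a micromole per litre, and cysteine greatly outnumbers homocysteine in competing for it. Any vitamin absorbance under the homocysteine peak would raise the reading, working against the observed fall.

Could handling separate the arms? Prompt separation on ice limits homocysteine export from blood cells in both, while randomisation and blinded runs guard against regression to the mean and analytical bias.

The method fits the quantities being measured. With passing controls and a fall beyond the prespecified margin, I would confidently conclude that the drink lowers total homocysteine over twelve weeks, and proceed to the larger trial.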